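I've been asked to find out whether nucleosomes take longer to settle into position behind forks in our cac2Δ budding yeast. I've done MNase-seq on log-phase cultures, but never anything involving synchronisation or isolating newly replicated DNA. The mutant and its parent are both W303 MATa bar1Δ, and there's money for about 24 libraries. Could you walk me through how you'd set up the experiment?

I'd use a heavy-to-light isotope shift in both strains, which leaves DNA chemistry unchanged. EdU doses that wild type tolerates can activate the checkpoint and stall S phase in cac1Δ, and probably in cac2Δ, which also lacks CAF-1 function.

Grow cells at 30°C with ¹³C₆,d₇-glucose and ¹⁵N-ammonium sulphate until uniformly heavy. Arrest at OD600 0.2 to 0.3 with 50 ng/ml alpha factor for 90 minutes, then 60 more in YPD with alpha factor. Wash twice and release into 23°C YPD containing 50 µg/ml Pronase. Pilot this with flow cytometry every ten minutes to locate early, mid and late S phase in each strain.

Fix about 100 ml in 1% formaldehyde at each stage, roughly 33, 48 and 80 minutes. Digest as usual, purify the DNA and spin in CsCl (1.4 g per gram of Tris-EDTA) in a vertical rotor: 65,000 rpm for 50 hours, 50,000 for 18 and 28,000 for 3.5. Collect about 20 fractions and dialyse the replicated heavy-light and unreplicated heavy-heavy DNA. Check early enrichment by qPCR at an origin such as ARS305.

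Two strains, three times and three replicates use 18 libraries, leaving six for each culture's mid S heavy-heavy fraction. Match digestion carefully, and compare how quickly positioning sharpens over the same replicated regions. A deficit that closes indicates delay, while one that persists may be a steady-state defect.

This misses roughly the first five minutes behind forks, when most wild-type positioning happens. For an earlier look, or if the strains release very differently, try a five minute EdU pulse in asynchronous cultures, using more cells. First integrate thymidine kinase and hENT1, and compare S phase progression and Rad53 phosphorylation with and without EdU.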